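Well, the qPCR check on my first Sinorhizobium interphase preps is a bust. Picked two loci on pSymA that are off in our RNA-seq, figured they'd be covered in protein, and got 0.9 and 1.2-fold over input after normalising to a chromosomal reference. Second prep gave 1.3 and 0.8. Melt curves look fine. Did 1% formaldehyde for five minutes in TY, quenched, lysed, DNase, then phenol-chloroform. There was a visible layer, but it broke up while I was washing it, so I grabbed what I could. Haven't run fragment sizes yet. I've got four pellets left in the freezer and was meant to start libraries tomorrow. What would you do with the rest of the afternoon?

I'd run fragment sizes now, leave the four pellets frozen and postpone the libraries. My first suspect is the broken layer, since losing complexes or carrying over aqueous DNA would push your ratios towards one.

Run decrosslinked input and interphase DNA from both preps on a 2% gel or TapeStation, and measure yields by Qubit. You want fragments mostly below about 200 bp. Long DNA means you need a DNase titration, because nearly every long fragment carries some protein. Fragments shorter than your amplicons call for less digestion or 60 to 80 bp products. Good sizes with poor yield point to layer loss or weak crosslinking.

While that runs, reconsider the controls. Silent genes aren't necessarily coated, and your reference may be just as occupied, so the preps could be fine. Set up qPCR on the existing DNA with any primers you have for AT-rich or known MucR-bound regions, plus two or three other references. In some species silencer-bound DNA is depleted from the interphase, so a reproducible drop well below one at those regions needn't mean a failed prep. A strong promoter is a useful positive, especially if you used rifampicin.

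If the sizes are right and a positive enriches severalfold in both preps, go ahead with libraries. Otherwise, use one pellet tomorrow, splitting the lysate across half, normal and double DNase if sizing was off. Respin after every wash and draw the liquid away from the disc with a fine tip, leaving the disc in the tube.

If a careful extraction still gives a flimsy layer and no enrichment, suspect fixation, because the amines in TY consume formaldehyde. Pellets fixed the same way will share that problem, so start a culture today to compare 5 and 15 minute fixations in defined medium.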